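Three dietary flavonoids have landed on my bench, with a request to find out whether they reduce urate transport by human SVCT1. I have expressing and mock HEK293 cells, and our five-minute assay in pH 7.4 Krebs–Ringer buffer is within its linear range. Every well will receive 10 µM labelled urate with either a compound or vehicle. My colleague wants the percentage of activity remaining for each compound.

SVCT1 takes up urate about as well at pH 10 as at pH 7.4 over five minutes, which helps when a saturation curve demands more urate than neutral buffer dissolves. My wells need only 10 µM, which dissolves comfortably, and inhibition belongs at physiological pH. I will therefore keep our ordinary buffer.

I will match the solvent across wells, normalise counts to protein and subtract mock uptake for each treatment. The percentage remaining is then 100 times net uptake with compound, divided by net uptake with vehicle.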